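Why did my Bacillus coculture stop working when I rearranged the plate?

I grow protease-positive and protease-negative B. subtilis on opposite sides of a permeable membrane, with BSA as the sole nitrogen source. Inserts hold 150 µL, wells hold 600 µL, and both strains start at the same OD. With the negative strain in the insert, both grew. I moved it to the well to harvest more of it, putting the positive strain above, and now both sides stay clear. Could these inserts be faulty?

Cells on either side of a permeable membrane draw on the same dissolved food, so the strain ratio across all the liquid matters. Matching ODs does not match cell numbers.

Work out f = DnVn/(DnVn + DpVp), where D is density, V is volume, n means non-producer and p means producer. Your swap took f from 150/750 = 0.2 to 600/750 = 0.8. For Bacillus on protein, that can turn good growth into none you can measure. The likely reason is that a few cells pay for all the protease while the majority eat what it releases.

Before replacing the inserts, run producers above cell-free medium. Better growth there points to suppression by the other strain rather than dilution. Also run both arrangements on glutamate, where everything should grow. For static plates at 30°C, initially allow three days on glutamate and nine on BSA.

For your harvest, return the producers to the well. Don't treat 0.8 as a universal cutoff, though. Labs get differing results, and in other species mixtures can catch up or even do better. Try several ratios and BSA levels in one arrangement, and read until each curve levels off.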